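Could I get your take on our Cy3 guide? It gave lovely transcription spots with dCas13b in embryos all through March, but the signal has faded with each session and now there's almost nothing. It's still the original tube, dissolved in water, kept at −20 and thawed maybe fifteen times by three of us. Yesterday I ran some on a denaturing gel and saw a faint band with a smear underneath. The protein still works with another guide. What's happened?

Your guide has almost certainly degraded. A faint band with a smear below it means little full-length RNA remains, and the protein working with another guide clears the protein. Most likely a trace of RNase got into the shared tube and had another chance to act at every thaw. Bleaching alone wouldn't produce that smear.

I'd reorder the same design, since it worked well and the remainder isn't worth rescuing. If it lacked protection, you can add 2′-O-methyl and phosphorothioate modifications at the spacer end (5′ for Cas13b), leaving the direct repeat native for the protein to recognize. These won't stop contaminating RNases from cutting internally, though.

When the replacement arrives:

- Spin it down and dissolve it at 50 to 100 µM in fresh RNase-free water or 10 mM Tris with 0.1 mM EDTA, around pH 7.
- Make single-use aliquots of 1 to 2 µL in low-binding tubes, and store them dark at −80 °C.
- Thaw on ice, use gloves and filter tips, and assemble the complex on the day.
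- Replace the water and injection buffer used with the old tube.

Run a little on a gel at the start as a reference, and include your working guide in the first injection. If the new one also fades, incubate some with each injection component for an hour at 37 °C and look for smearing. Treat intensity measurements from the fading sessions cautiously, because the effective dose was falling.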